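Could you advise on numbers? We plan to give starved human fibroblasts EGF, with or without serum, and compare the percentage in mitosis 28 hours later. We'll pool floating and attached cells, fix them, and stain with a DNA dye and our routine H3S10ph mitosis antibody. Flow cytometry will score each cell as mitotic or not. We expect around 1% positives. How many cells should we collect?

The usual worry is losing loosely attached mitotic cells, but pooling the floaters covers that.

You are also relying on one epitope, and nearby structures can conceal part of any such target. The receptor Siglec-1, for instance, is undercounted by one antibody when it holds its own cell's sugars. Similarly, lysine-9 dimethylation hides phosphoserine 10 from many antibodies, which can erase the early interphase response to EGF. Labs' results are mixed, so anyone measuring that response should check with a peptide-validated H3K9me2S10ph antibody alongside the conventional one.

To affect your answer, though, masking would have to move cells across the gate. Mitotic cells do carry the dual mark, but their H3 is so heavily phosphorylated that routine mitosis antibodies still stain them far above interphase cells.

Keep your stain and collect 40,000 single cells per sample, giving about 400 positives and 5% relative counting error. Start with three independent cultures per condition.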